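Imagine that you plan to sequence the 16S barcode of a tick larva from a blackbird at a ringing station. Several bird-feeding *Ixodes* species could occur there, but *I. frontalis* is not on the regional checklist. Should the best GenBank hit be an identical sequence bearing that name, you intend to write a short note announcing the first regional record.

1. The whole claim would hang on one depositor's label. Would 100% identity secure it?

No. *I. acuminatus* 16S matches an apparently faulty "*I. ricinus*" mitogenome perfectly, passing any threshold.

2. What should you check?

Find 16S references for every candidate, searching synonyms too. In a bootstrapped maximum-likelihood tree of the amplicon alone, both larva and hit must fall among several independently identified *I. frontalis*, with the alternatives included.

3. What if one candidate lacks 16S?

BLAST could never have suggested it. Preserve the larval cuticle, treat the name as provisional, and hold the note until morphology and COI agree.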